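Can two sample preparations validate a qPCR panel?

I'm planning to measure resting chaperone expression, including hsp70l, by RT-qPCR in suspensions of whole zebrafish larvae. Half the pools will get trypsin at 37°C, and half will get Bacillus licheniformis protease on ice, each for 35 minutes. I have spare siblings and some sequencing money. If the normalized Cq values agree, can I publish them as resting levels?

Agreement won't establish that. Larvae keep transcribing heat shock genes during an ice digest, along with a set of genes particular to that protocol. The warm digest induces stress genes, and the cold one most likely provokes them as well, so your values could match while both exceed resting levels.

The essential addition is replicate pools of siblings homogenized immediately. Run your panel on those beside the suspensions. Ordinary qPCR cannot tell when a transcript was made, but your sequencing budget offers a way to find out.

1. Run replicate digests with and without 10 mM 4-thiouridine (4sU), which enters new RNA. Protect them from light. Your 35 minutes meets the 30-minute minimum, but avoid long incubations at this dose.
2. If feasible, label intact siblings for the same 35 minutes and then homogenize them.
3. Extract RNA and alkylate it for 15 minutes at 50°C in 10 mM iodoacetamide, 50% DMSO and 50 mM sodium phosphate. Quench with 20 to 40 mM DTT, clean up and sequence.
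4. Count T-to-C conversions with base quality of at least 20. Mask positions with over 25% mismatches or fewer than ten reads to remove false calls.
5. Calculate each gene's labeling rate as the fraction of its unmasked T positions read as C.
6. Flag genes labeled more strongly in digests than in labeled intact larvae. Without that control, flag those that are both more abundant than in the homogenate and highly labeled, for example five standard deviations above the mean across genes.
7. Before clearing a target, confirm that other genes incorporated 4sU, since failed labeling also gives a negative result.

If labeling works and your targets stay at intact levels, keep your protocol and publish. For any flagged target, report the homogenate value as its resting level.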